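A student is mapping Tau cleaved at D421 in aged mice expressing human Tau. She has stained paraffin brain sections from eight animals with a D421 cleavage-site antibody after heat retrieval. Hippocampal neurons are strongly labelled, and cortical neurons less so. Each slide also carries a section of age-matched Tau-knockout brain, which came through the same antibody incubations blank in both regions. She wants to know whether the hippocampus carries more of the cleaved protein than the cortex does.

Quantify the sections as they are, and compare the two regions within each mouse. The justification follows from how stain accumulates.

Below saturation, the optical density of a region is roughly S = T + X + B. Here T comes from antibody bound to Tau, X from antibody bound to other molecules, and B from the tissue and detection reagents. Omitting the primary antibody removes T and X together, so it cannot tell them apart. Tissue without the epitope removes only T, leaving K = X + B.

Trouble arises when X is large. That happens with Tau-C6g, the antibody against D13-cleaved human Tau, which labels paraffin sections of mouse brain lacking its epitope. All of S could then be unrelated to cleavage, and the better readout is a denaturing blot with Caspase-6-digested recombinant Tau as the standard, although a negative blot is inconclusive.

In this student's experiment, the knockout sections received the primary antibody and stayed blank. K is therefore at background, X is negligible under her conditions, and S − K estimates T. She has no such reason to move to a blot, and can proceed in the ordinary way.

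1. Image all sections with identical illumination and exposure, avoiding saturation.
2. Outline hippocampus and cortex at matched anatomical levels on coded images.
3. Measure the mean stain optical density in each outline, and subtract the value for the same region of the knockout section on that slide.
4. Average across sections to obtain one value per region per mouse.
5. Calculate d = hippocampus − cortex for each of the eight animals.
6. If the differences are roughly normal, report their mean with the 95% confidence interval, mean(d) ± 2.365 × SD(d)/√8.

An interval wholly above zero supports more D421-cleaved Tau staining in the hippocampus. The measure is relative, and it says nothing about cleavage at other sites.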